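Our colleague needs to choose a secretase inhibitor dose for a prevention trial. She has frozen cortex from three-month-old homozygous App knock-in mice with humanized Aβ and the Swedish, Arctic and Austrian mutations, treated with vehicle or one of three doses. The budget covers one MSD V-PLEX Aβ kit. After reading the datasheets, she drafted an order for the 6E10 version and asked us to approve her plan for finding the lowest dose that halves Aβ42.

Most people would also reach for 6E10, because the Arctic substitution sits inside the 4G8 epitope. Yet that does not establish which kit detects more, since background, accessibility and the peptide forms present all contribute. In young homozygous Arctic brain, the 4G8 panel is reportedly the more sensitive, so she should order that one. The evidence is only one laboratory's word, and she should borrow 6E10 wells to check it on a shared extract if possible.

Sensitivity matters because treatment will push already scarce Aβ toward the quantification limit, where doses become indistinguishable. Before running individual animals, she should titrate a vehicle pool and a top-dose pool, starting with neat soluble extract and 5 M guanidine extract at 1:20. Standards need matching guanidine, which is 250 mM at that dilution. Aβ42 must be quantifiable in both pools, with linear dilution and acceptable spike recovery.

She can then divide each treated mean by the vehicle mean and find the lowest dose reaching 0.5. Any constant under-reading of Arctic peptide should cancel among these homozygotes, although absolute concentrations remain uncertain.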